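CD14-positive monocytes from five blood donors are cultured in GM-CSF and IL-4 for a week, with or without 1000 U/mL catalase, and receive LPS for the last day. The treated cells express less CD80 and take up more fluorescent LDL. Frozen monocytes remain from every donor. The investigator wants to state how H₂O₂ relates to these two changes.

Begin with what sets the oxidant level inside a cell. In a simple model, peroxide is made at rate P, destroyed at rate kC, and lost outward at rate d(C − E), where C and E are the internal and external concentrations. At steady state:

C = (P + dE)/(k + d).

Catalase lowers E, which lowers C if everything else stays fixed. Over a week, however, P can change. If it rises by more than dE falls, C increases. Such compensation remains a hypothesis, but the medium can lose about a third of its peroxide while the cellular oxidant signal rises by half or more.

Since E cannot predict C, measure both compartments. Use Amplex UltraRed with peroxidase on supernatants and CellROX on cells. For each donor, calculate from median fluorescence:

R = (treated stained − treated unstained)/(control stained − control unstained).

An R above 1 shows more oxidant signal, without identifying the oxidant or proving causation. Therefore, cross catalase with vehicle or MitoQ, titrated from about 20 nM for lower signal and preserved viability. Reversal of the CD80 and LDL changes implicates increased intracellular oxidants, whereas mimicry or enhancement suggests oxidant loss.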